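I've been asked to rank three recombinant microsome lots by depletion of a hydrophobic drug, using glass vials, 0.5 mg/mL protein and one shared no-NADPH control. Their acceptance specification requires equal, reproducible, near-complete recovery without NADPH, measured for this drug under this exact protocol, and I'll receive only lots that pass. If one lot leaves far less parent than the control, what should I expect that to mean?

One blank serving several materials makes me pause, because subtraction assigns every unmatched loss to the process being studied. With hydrophobic drugs, microsome preparations can differ in non-metabolic loss by tens of percentage points, even in glass at equal protein. A borrowed control can then invent the whole turnover.

But that requires unequal backgrounds. These lots will already have shown equal recovery with my drug and my protocol, which is exactly the condition for sharing a control.

So I expect a large drop to mean real NADPH-dependent depletion. I'll keep the single control, subtract each lot's remaining parent from the control's, divide by starting parent and multiply by 100. Then I'll rank the lots wherever their differences exceed replicate scatter.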